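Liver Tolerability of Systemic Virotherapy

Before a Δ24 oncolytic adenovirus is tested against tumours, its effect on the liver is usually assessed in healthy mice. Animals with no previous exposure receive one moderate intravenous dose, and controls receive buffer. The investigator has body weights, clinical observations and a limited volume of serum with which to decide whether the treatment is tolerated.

Sample every group twice, at about 12 hours and at 48–72 hours, and compare ALT, AST and LDH with controls. The first sample detects a rise that accompanies capsid-associated death of Kupffer cells, the resident macrophages. The second detects potentially severe injury linked to hepatic viral gene expression. Either can be missed at the other time, so one normal panel cannot establish safety. Certain vectors produce only the early rise in BALB/c mice, but the evidence is limited and laboratories differ. Confirm the time course for each vector and strain in a pilot.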